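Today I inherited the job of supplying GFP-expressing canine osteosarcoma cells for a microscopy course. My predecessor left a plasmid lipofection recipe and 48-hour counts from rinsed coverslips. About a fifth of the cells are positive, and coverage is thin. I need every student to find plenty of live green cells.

I could seed more heavily, but if lipofection is triggering apoptosis, that leaves the cause untouched. Rinsing would have hidden the casualties. Blocking caspases could give me both more survivors and a higher percentage expressing.

I'll pretreat with 100 µM Q-VD-OPh for 20 minutes, add the complexes, and keep the inhibitor present for the whole 48 hours. I can't assume that findings in human lines transfer to dog cells, so I'll include DMSO controls and compare live green cells per well, collecting the floaters as well.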